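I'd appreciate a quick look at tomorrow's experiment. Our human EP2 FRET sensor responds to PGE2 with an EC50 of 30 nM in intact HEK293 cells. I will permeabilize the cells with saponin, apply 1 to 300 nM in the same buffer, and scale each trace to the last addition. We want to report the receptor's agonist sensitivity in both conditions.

Scaling to 300 nM could give you a falsely low EC50 and make the two conditions look more alike than they are. Opening cells often reduces prostanoid receptor affinity, despite matched buffer and a sensor with no amplification. With saponin, anticipate a five- to tenfold rise, putting your EC50 around 150 to 300 nM. Your last addition would produce just half to two thirds of the true maximum. For membrane fragments, you would allow 10- to 30-fold.

Change the series to 10, 30, 100 and 300 nM, then 1, 3, 10 and 30 µM, checking solubility and keeping the vehicle constant. Record intact cells on the same day, adding a lower point if you want a better baseline. Look at the raw FRET changes, and scale each preparation only after its highest doses stop increasing the response.

The evidence across labs is mixed, so divide your permeabilized EC50 by your intact EC50 to see what holds in your hands. Report the two values separately, naming the preparation for each.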